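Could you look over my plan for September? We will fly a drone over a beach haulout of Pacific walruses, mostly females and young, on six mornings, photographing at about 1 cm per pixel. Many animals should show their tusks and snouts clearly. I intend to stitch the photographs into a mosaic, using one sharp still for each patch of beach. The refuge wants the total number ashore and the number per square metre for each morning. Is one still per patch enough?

Yes, one sharp still per patch will do.

With herds and images like yours, frame choice matters when you estimate age from tusk length relative to snout size. About a third of assignments to eight age classes change on another equally good or better frame. Your outputs, however, are a total and a density. A walrus counts as one animal however long its tusks look, so searching for its best facial view would add nothing to either figure.

Use the ordinary counting procedure.

1. Fly at a constant permitted altitude that leaves the herd undisturbed. Cover the whole haulout quickly, with enough overlap between photographs for stitching.

2. Build a scaled mosaic for each morning. Inspect the seams for animals that have been duplicated or cut out, and resolve these from the original photographs.

3. Outline the occupied ground and calculate its area. Use the same rule each day for gaps, stragglers and animals in the surf.

4. Lay a grid over the outline and mark each walrus once, assigning it to the cell that contains the centre of its body. Include animals whose faces are hidden, and look carefully for calves beside females.

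5. If the herd is too large to count completely, count a random sample of cells. Multiply the mean count per cell by the total number of cells, and calculate a sampling interval.

6. Have a second person recount some cells without seeing your marks, so that you can report counting error.

7. Divide each morning's total by the occupied area. Describe the total as animals ashore at the time of the flight, since others will be at sea.

Go ahead with the six flights and count from your mosaics as planned.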